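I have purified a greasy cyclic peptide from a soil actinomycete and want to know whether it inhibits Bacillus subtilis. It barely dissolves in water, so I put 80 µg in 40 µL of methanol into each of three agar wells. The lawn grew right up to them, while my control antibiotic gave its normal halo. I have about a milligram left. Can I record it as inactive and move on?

Not yet. A hydrophobic peptide's zone can peak at a low dose and vanish at ten times that dose. Dilute the same stock to give 0.05, 0.5, 5, 50 and 80 µg per well, always in 40 µL, and plate these beside methanol alone. If only diluted samples inhibit, neither spoiled stock nor an insensitive lawn explains your blanks. Then use twofold steps to find the lowest active, best and highest active doses. Evidence for this behavior is thin and its frequency unknown, so let your own series decide.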